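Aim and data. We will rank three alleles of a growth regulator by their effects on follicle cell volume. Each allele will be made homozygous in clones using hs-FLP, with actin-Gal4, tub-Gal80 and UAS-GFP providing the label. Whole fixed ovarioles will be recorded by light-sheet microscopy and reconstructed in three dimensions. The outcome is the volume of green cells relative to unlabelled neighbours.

Pooling all green cells could rank a severe allele as mild, because non-mutant cells can express GFP from stage 6, probably as Gal4 escapes Gal80. The primary analysis will therefore end at stage 5. As only one laboratory's unquantified observation supports this limit, we will check each stage in matched flies without FLP.

Later comparisons will use clones identified by absence of ubiquitin-driven nuclear GFP. Because damaged cells can look healthy yet lose GFP and staining, we will dissect gently, pipette only fixed tissue, seek twin spots and examine clone-free controls for false patches.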